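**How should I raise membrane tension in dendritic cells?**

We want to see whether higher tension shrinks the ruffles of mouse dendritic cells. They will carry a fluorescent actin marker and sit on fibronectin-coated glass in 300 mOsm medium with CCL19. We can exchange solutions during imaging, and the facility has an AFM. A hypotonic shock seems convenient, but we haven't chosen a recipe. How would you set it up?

**Best answer**

Your treatment acts indirectly, with a living cell between what you add and what you hope to change. Anything able to compensate may hold steady under a modest push and yield only to a larger one. If your cells do this, expected swelling will overstate their tension, and surviving ruffles will look falsely insensitive to it.

That's only a suspicion for dendritic cells. In stimulated HL-60 cells, however, halving osmolarity to 140 mOsm can leave tether force and polarity unchanged, while 70 mOsm raises force and collapses polarity. The mechanism is unsettled and labs disagree, so find out what dose exceeds your own cells' buffering.

Add V(C₀/C − 1) of water, where V and C₀ are the starting volume and osmolarity and C is the target. For you, one, two and three volumes give 150, 100 and 75 mOsm. Hold CCL19 constant. Measure tether force on each cell before and about five minutes after dilution, discarding traces with multiple steps. Adopt the gentlest shock that consistently raises it.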